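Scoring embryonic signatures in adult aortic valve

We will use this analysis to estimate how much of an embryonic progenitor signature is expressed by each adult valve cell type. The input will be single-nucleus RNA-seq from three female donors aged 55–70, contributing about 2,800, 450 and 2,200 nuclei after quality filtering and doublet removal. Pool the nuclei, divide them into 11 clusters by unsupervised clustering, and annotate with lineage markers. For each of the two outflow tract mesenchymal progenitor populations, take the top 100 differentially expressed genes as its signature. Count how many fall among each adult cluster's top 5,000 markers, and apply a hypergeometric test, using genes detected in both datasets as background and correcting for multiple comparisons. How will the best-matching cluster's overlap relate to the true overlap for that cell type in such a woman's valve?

Let's start with what goes into the count. We have 100 embryonic genes, and we ask how many appear in a long marker list for each adult cluster. Since that list comes from pooled nuclei, we might worry that one woman's age, genetics or history creates a match that the others don't share.

Our donors supply roughly 51%, 8% and 40% of the nuclei, so the pool mostly reflects two women. To mislead us, a donor effect would have to move dozens of these particular genes into or out of one cluster's list. But markers compare cell types, so shifts affecting all of a donor's cells largely cancel when clusters contain a mix of donors. The women are also of similar age, and mesenchymal identity generally differs far more from endothelial or immune identity than it does between people. Individual variation should mostly move borderline genes. A cluster drawn almost entirely from one donor would be the exception, and we can see that directly from its composition.

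We also pick the best of 11 clusters, using a generous cutoff. With a background of roughly 15,000 genes, about 33 of our 100 would overlap by chance, give or take five. The hypergeometric test accounts for that baseline, and the correction covers the multiple comparisons. Picking the winner among similar clusters might add a few genes, while weak detection in nuclei might lose a few. Neither is likely to create or erase a strong match.

So we should expect the best cluster's overlap, most likely in an interstitial or other mesenchymal population, to be a reasonable estimate of the overlap for that cell type in such a woman's valve. It should broadly hold in individual donors, most noisily in the 450-nucleus sample. We should report it beside the chance expectation, as shared expression, which alone doesn't establish descent from those progenitors.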